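A clean band on a blot tells you that a human zinc-finger protein has been made. Yet preparations with that band often fail to pick out any recognisable DNA sequence in a binding selection. Nobody knows why, so they have to be judged by the selection itself.

Likewise, malaria cysts in a mosquito's gut seem to promise an infectious insect. At high temperatures, many such infections never reach the salivary glands, possibly because the cysts are cleared or fail to burst. In both cases, we observe one requirement and take the rest on trust.

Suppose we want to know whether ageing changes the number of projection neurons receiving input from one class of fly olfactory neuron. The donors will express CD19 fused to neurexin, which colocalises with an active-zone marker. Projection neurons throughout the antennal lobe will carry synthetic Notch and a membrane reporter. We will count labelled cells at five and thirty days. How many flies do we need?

Any sample size rests here on a picture vouching for performance, and pictures flatter a tool when the job demands more than they show. Colocalisation is our band or gut cyst, and labelling only synaptic partners is the job. Our risk differs in being too much activity: stray ligand probably triggers receptors at nonsynaptic contacts. Extra flies would then give a more precise overcount, and a change in mere contact could pass for rewiring.

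Neurexin fusions can label neurons of the wrong glomeruli despite convincing enrichment. Laboratories disagree about this, so run a pilot at both ages. Include synaptobrevin and syndecan fusions, which can trace selectively here, with a receptor carrying neuroligin's intracellular domain. Count labelled uniglomerular neurons whose dendrites lie outside the donor glomerulus, and reject any ligand exceeding driverless controls. Then calculate your sample size from the variation between flies with a ligand that passes.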